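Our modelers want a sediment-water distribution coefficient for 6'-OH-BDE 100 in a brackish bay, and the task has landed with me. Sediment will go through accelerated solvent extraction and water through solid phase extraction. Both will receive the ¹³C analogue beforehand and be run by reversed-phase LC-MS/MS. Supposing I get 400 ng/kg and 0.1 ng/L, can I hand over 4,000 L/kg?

The two phases get different extractions, and their errors won't cancel. For this congener, relative recovery is about half in sediment after accelerated solvent extraction, while water by solid phase extraction has no such shortfall.

I also need the right areas. In the sediment analysis, native and label each give a second, slightly earlier peak that routine integration omits. I have only one laboratory's experience behind these points, but it sets my default. I'll locate both peaks from the label in each injection, total them within each channel, and divide native by labeled, treating calibrators likewise. Detections with only the early peak will be flagged as tentative.

Summing doesn't cure the low recovery, so I'll spike blank sediment and water before extraction and calculate found/added for each. If those come out near 0.5 and 1, and field residues behave like the spikes, my 4,000 L/kg would correspond to roughly 8,000.

I'll send the modelers the coefficient from summed areas, both measured recoveries, and a separately identified value with each concentration divided by its own recovery.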